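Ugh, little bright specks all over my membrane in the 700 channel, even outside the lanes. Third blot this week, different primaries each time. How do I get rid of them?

Specks outside the lanes with different primaries point to something shared, most likely particles in the blocker or aggregated secondary. Make fresh blocker, dissolve it fully, and filter it (or spin it if it's milk). Spin the secondary at top speed for five to ten minutes, pipette from the top, and use it at about 1:15,000 to 1:20,000.

The other likely source is dust or dye residue. Coomassie and blue pen ink glow at 700, so use a tray that has never held stain, label in pencil, and wear powder-free gloves. Clean the forceps, trays and scanner glass with water and then alcohol, and rinse or replace grubby transfer sponges.

To find the source before spending more sample, scan the empty glass, then three membrane scraps: one just wetted, one blocked, and one blocked and incubated with secondary. The first to show specks identifies the step. If it's the plain scrap, try a new pack of membrane, and if the secondary still speckles after spinning, replace it or switch to an 800 channel one.

For the blots you already have, try four five-minute washes in TBS with 0.1% Tween, rinse in plain TBS, and rescan. Stuck specks may not budge, but you can still quantify if they miss your bands and background boxes.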